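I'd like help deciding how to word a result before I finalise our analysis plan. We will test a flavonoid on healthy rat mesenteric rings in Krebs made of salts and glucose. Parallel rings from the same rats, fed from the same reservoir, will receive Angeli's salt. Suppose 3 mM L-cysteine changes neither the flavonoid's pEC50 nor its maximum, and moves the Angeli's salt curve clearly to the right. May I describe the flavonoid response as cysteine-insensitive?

Yes, that description would be right. A null result is suspect when it comes from chelator-free buffer with no positive control of its own, because cysteine can fail to inhibit even a known nitroxyl (HNO) donor in healthy rat mesenteric arteries under those conditions. Your parallel rings would answer that concern. They would show cysteine inhibiting Angeli's salt in the same animals and the same solution, and clear inhibition is valid whether or not EDTA was present.

Analyse the experiment in the ordinary way. Fit each ring's full curve, then calculate the change in pEC50 and maximum with cysteine for each rat. Report those changes with confidence intervals for both agents, and put the two pairs of curves in adjacent panels. The rightward shift for Angeli's salt is sufficient, so its maximum need not fall too.

With that outcome, there is no need to repeat the series in another buffer. Write that relaxation to the flavonoid was insensitive to 3 mM cysteine under conditions in which cysteine inhibited an HNO donor.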